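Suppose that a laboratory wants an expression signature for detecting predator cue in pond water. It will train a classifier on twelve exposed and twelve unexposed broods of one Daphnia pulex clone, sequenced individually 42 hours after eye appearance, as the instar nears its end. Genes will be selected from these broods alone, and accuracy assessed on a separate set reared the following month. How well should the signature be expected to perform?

The familiar danger, accuracy inflated by testing on the training data, is removed by the separate set. Less obvious is that the design uses age as a stand-in for developmental state during a period of rapid change. Organisms of equal age spread out along their developmental program, and any uneven sharing of early and late individuals gives two groups a strong difference unrelated to the intended signal.

Here the program is preparation for molting. If the exposed training broods happen to run late, the classifier will learn that low premolt expression means predators. It may fit the training set very well, then raise false alarms on slow controls and miss exposed broods that are on schedule. The laboratory cannot count on the lag recurring, since a cue-induced delay has only been suggested. Even a real delay would be a poor indicator, because other conditions also slow development.

Performance is thus uncertain until phase is known. Broods timed identically within an instar can form molt sub-stages whose influence on the transcriptome exceeds that of the cue. The laboratory should rear spares and measure kkv (chitin synthase 1) and nvd1 (neverland1) in every brood. Both are intermediate in transitional broods and high in premolt. It should then select genes only within sub-stages holding several broods of each treatment, retaining those for which `~ phase + treatment` fits better than `~ phase`. Phase here is the first principal component of the markers' variance-stabilized counts. The test broods should be staged in the same way, and accuracy reported for each sub-stage.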